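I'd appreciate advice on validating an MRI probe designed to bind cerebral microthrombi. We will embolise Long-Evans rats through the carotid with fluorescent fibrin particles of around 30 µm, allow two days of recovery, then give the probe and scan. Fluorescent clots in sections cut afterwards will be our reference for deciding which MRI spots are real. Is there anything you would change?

Letting animals recover before imaging is customary, but it assumes that your reference clots will still be visible. Small labelled fibrin clots can become undetectable in rat brain within a day of successful delivery, so you could end up with no reference for judging the probe. Your strain needs its own check. Mix in a few polystyrene beads of another colour, which remain for a week and confirm delivery, and examine a few brains at 1 and 24 hours. Extend towards two days only if clots persist. Otherwise, scan and fix within about an hour of embolisation.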